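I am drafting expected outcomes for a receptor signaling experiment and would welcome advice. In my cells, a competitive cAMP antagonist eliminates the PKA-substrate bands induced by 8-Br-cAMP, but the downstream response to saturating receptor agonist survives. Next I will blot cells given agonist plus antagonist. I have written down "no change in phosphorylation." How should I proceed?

"No change" would probably underestimate inhibition on the blot. Predict weaker bands that remain above basal. Your response may need only one small, saturated pool of PKA, while the blot adds up many pools, including those the antagonist can suppress.

Match agonist and analog doses for phosphorylation, then run each with and without antagonist. Divide the inhibited rise over basal by the control rise, and subtract from one to get inhibition. This expectation rests on one cell type, so check your own reserve with parallel agonist curves for bands and function.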